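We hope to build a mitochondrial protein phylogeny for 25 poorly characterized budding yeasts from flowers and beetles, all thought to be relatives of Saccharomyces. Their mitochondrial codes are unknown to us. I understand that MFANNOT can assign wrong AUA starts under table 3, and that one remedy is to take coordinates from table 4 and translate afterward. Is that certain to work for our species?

No, but it is the best opening move once you have seen the right pattern. Table 3 can lead MFANNOT to misplace budding yeast 5′ ends at AUA, so look for that in a handful of your species. Annotate them and the curated Saccharomyces cerevisiae reference with both tables, then check the original core gene calls against curated homologs. The remedy suits genes whose AUA start moves to the conserved AUG under table 4, whatever the distance or direction. Shortened genes and big extensions from intron mistakes or readthrough can survive the switch and need hand editing.

You also need each species' own code for translation, and Codetta is one option for inferring it. Choose table 3 if CUN comes out as threonine, and table 4 otherwise. When CUN is reassigned without support for methionine at AUA, record table 3 as an approximation. Species using table 4 need no second translation.

Start with the pilot, adopt table 4 coordinates where they restore conserved starts, and keep any gene that still disagrees out of the tree until you have curated it.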